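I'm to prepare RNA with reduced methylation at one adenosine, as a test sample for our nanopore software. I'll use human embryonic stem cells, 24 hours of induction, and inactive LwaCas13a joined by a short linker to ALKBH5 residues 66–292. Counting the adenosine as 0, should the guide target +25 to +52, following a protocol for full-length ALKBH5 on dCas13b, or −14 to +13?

The first option leaves the base unpaired, which ALKBH5 prefers, but its distance was chosen for another tool. A working distance carries the properties of whatever it was measured on, so borrowing it makes the new thing seem more like the old than it is. Electrophysiologists meet this in young rats: adult landmarks predict too shallow a depth for the polarity reversal of slow brain waves, because different currents dominate in immature cortex.

My source is an editor reported to act over kilobases, so I'm likely to overestimate reach. Our isolated domain has a narrow window, possibly because it binds RNA more weakly. I could hand over unchanged RNA and have the software blamed for seeing no difference.

Analogy can't tell me how narrow. The known behaviour, mapped closely at only one site, is that guides covering the adenosine work and even a guide 3 nt away fails. So I'll order the reverse complement of −14 to +13, after checking that it's unique, plus one other overlapping spacer. I'll compare them by SELECT, a site-specific ligation and qPCR assay, expect partial removal, and prepare the sample with the better one.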